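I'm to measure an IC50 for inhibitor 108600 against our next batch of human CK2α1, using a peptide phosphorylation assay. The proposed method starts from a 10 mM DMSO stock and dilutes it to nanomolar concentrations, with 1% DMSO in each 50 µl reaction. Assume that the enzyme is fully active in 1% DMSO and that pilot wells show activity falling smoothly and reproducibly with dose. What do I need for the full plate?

This pairing of protein and compound makes me think about solvent. In PEG/ammonium sulfate crystallization drops, 108600 from DMSO gives heavy precipitate and no CK2α1 crystals, and the remedy is a stock in Cremophor EL, ethanol and PEG 400. But those drops hold concentrated protein, precipitant and close to millimolar inhibitor.

My wells will hold nanomolar inhibitor, and the enzyme is active and responds to it at my working DMSO level. That settles the choice, whatever the crystallization precipitate turns out to be. Bringing in a surfactant and two more solvents would only give me a new assay to validate.

So my steps are the ordinary ones.

1. I'll dilute the 10 mM stock to 50 µM in DMSO, then make a ten-point, threefold series, also in DMSO.
2. I'll deliver 0.5 µl of each dilution per 50 µl final reaction. That makes the top dose 500 nM and keeps DMSO at 1% throughout. I'll shift the range if needed to cover both plateaus.
3. I'll include DMSO-only wells to define full activity and enzyme-free wells to define background, with everything in triplicate.
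4. I'll give enzyme and inhibitor the same preincubation in every well, then start the reactions with ATP and peptide at fixed concentrations.
5. I'll read while product formation is still linear with time, keeping the enzyme concentration as low as the signal allows.
6. I'll subtract background, normalize to the DMSO controls and fit a four-parameter dose-response curve.
7. I'll report the IC50 together with the ATP, enzyme and DMSO concentrations, so that others can compare it with their own values.

I'm keeping the DMSO stock and running the plate as proposed.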